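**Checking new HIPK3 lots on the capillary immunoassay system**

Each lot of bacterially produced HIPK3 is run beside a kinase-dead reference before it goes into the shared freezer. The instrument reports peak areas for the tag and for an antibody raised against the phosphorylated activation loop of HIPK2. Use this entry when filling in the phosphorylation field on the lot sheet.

1. Record a peak found only in wild type as "tyrosine autophosphorylation," because the dead reference lacks every self-added phosphate and locates none.
2. Before specifying a residue, run its phenylalanine mutant, prepared and loaded identically. Relatedness and established use can mislead, as phospho-HIPK2 (Tyr361) antibody recognizes even bacterial DYRK1A-Y321F.
3. Require that mutant to lose the peak, since remaining signal reveals off-site binding.
4. Require it also to retain general phosphotyrosine signal, since inactivity alone would erase the peak.
5. If either requirement fails, leave the site unnamed pending tandem mass spectrometry.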